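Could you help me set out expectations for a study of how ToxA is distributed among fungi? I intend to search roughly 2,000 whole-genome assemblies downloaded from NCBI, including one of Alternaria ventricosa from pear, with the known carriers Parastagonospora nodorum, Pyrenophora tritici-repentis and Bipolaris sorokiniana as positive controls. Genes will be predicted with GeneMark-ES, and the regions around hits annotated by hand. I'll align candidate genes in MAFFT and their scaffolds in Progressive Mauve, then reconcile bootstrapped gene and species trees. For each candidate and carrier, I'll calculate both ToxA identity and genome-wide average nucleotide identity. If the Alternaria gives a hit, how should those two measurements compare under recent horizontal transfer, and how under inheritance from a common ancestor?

Extraction reagents, shared sequencing runs and assembly software can all introduce foreign sequence, and a stray ToxA scaffold would mimic recent transfer. That would require DNA from one of a few carriers, chiefly cereal pathogens, to enter a pear isolate's data in sufficient quantity to assemble. This is possible but not the default expectation, and the planned annotation and scaffold alignments should expose it. A short, isolated contig or other carrier-like scaffolds would be suspicious, whereas ToxA joined to ordinary Alternaria sequence, ideally with spanning reads at normal depth, would be convincing.

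The identity calculation has its own side effect. Average nucleotide identity uses only alignable regions, so it overstates similarity between distant genera. That narrows the apparent gap, but hardly enough to conceal recent transfer.

Under recent transfer, ToxA identity should greatly exceed genome-wide identity, at roughly 98 to 100% against roughly 75 to 85%. Similarity may extend into flanking transposon sequence, and the gene tree should conflict with the species tree where resolved. Under common inheritance, ToxA identity should be broadly comparable to the genomic background, or lower for a rapidly evolving effector, and should track species relationships. Purifying selection could raise it, but would not keep synonymous sites and noncoding flanks nearly identical.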